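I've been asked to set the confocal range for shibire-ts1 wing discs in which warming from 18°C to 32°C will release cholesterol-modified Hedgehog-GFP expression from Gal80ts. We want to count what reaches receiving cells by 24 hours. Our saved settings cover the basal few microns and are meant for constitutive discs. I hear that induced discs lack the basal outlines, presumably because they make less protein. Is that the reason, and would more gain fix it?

One temperature shift starts both expression and the block here, so there is no tagged gradient beforehand. Under those conditions the protein reaches receiving cells mainly as puncta, and even 24 hours brings no visible basal buildup. Our saved range suits the membrane accumulation of blocked constitutive discs and would cut off the puncta above it.

I was too quick to blame dose. Overexpression is a candidate, but so is protein left from before the block, and changing the expression scheme can alter both. There may also be new protein on basal membranes that is too weak to pick out. Whatever extra gain might reveal there, it cannot recover puncta outside the scanned range.

I'll confirm that the producing cells carry wild-type Dynamin and a fluorescent marker, and mount uninduced and unblocked controls. Several constitutive discs will get the same block and acquisition settings for a basal comparison. For the count, I'm replacing the preset with stacks from above the apical surface to below the basal one, in 0.5 µm steps.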